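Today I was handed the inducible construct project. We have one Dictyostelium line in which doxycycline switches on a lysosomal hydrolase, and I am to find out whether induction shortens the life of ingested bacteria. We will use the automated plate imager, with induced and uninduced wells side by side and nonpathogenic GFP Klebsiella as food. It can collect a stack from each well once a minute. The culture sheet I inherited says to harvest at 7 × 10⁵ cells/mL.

I should start with what the uninduced wells will do. Cells that sparse will probably destroy Klebsiella in 3–5 minutes, which is three to five images on this instrument. Induction could work and barely move that number. I need slower uninduced cells before I fill any plates.

Denser growth should provide them, although I cannot assume it works in our background. I will harvest uninduced flasks at 0.7, 2, 3.5 and 5 × 10⁶/mL and keep the lowest density giving a median of 15–20 minutes with normal movement and ingestion. The variable is density during growth, so packing more cells into the imaging wells is no substitute.

Induction might slow division, leaving the uninduced flask denser and making the hydrolase look helpful. I will measure both doubling times, seed each flask at target / 2^(hours of growth / doubling time), and count again at harvest.

My readout will be 100 × uninduced area / induced area under the Kaplan–Meier curves through 75 minutes, with independent culture days as replicates. I will also compare uptake. If the score is reliably above 100, I can say that induction speeds destruction in dense cultures.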